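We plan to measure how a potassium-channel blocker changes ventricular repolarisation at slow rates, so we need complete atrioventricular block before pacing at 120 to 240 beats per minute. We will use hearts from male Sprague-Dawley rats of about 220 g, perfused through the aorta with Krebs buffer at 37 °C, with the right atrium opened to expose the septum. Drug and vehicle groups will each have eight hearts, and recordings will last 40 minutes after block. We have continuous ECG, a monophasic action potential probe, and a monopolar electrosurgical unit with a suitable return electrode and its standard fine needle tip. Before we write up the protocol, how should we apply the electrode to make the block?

With the right atrium open, you can aim directly at the apex of the triangle bounded by the coronary sinus opening, the tendon of Todaro and the septal tricuspid leaflet. In a 220 g rat, the conducting tissue there is small and shallow, with the aortic root and ventricular septum close behind it.

That makes depth the first concern. A hovering needle will arc, while one pushed in could pierce the aortic root and compromise coronary perfusion. Light surface contact should reach far enough. Pooled Krebs will divert current, so the spot needs blotting, but perfusion can continue.

Power and duration also have a useful middle range. Too little heat merely stuns the node, allowing conduction to return during recording. Much more does not reliably deepen the lesion, because a fine tip quickly chars the surface, raising resistance and sticking. Long applications spread heat into the septum and could alter repolarisation. Your unit is built for far larger targets, so its lowest settings are the sensible starting point.

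The return electrode is already suitable, and ECG interference matters little because you can read between bursts. A small lesion should barely affect a distant action potential probe, and both groups receive it. Escape rhythm matters more, since surviving junctional tissue could outrun pacing at 120. That favours aiming at the apex, where the node becomes the His bundle.

I would use the standard needle, resting the side of its tip lightly on the blotted apex before activating it. Apply low coagulation power, starting around 5 watts, for about one second, repeating only until P waves and ventricular complexes dissociate. Before baseline and dosing, require ten minutes of sustained block, then confirm uninterrupted capture at 120 beats per minute. I am fairly confident this will give block lasting your 40 minutes in most hearts, though less sure of the wattage, which depends on your generator.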